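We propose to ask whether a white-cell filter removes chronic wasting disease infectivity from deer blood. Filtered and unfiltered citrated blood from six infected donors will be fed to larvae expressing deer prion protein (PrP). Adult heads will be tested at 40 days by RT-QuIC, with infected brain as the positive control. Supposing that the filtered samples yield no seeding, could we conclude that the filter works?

The control here is one tissue and the test material is another. Such a control shows that a detector responds to the first, while leaving open whether it can see the second. If it cannot, every treatment appears to succeed.

In these flies, brain produces seeding, but even untreated infected blood fails to, perhaps because its prions are too few or propagate differently. A useless filter would therefore give the proposed result.

Infected blood does accelerate climbing decline and death, and the comparison should rest on those. Feed 250 microlitres of each sample, diluted 1:100, to PrP larvae and to non-PrP larvae with the same driver. Include buffer and uninfected blood, both filtered and unfiltered. Test three vials of 15 age-matched, mated females repeatedly, fit a climbing slope per vial, and record deaths three times weekly. First require that unfiltered infected blood speeds decline only in PrP flies. If filtration abolishes that difference, report the activity as no longer detected, since this assay's sensitivity is unknown. If the difference persists, negative RT-QuIC must not overrule it.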